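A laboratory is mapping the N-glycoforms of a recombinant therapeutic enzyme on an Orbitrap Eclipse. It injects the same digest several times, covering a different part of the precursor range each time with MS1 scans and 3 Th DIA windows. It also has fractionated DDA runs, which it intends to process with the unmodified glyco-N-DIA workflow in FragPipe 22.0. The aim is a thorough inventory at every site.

Build the inventory by searching the DIA files directly in Byonic, with precursors determined from MS1.

Question 1. Why would the planned library fall short, even with more fractions?

Only glycans carrying UniMod identifiers survive export. The rest are identified and then dropped, so neither more fractions nor more candidate glycans will restore them. Losses can approach half, depending on the sample.

Question 2. How should the search be set up, and could MSFragger substitute?

Use two precursors per scan, 10 ppm precursor tolerance, 20 ppm fragment tolerance and a 1% false discovery rate per run. Verify important glycans from their Y ions. Expect MSFragger to find very little if given DIA as DDA, and perhaps a quarter of Byonic's yield after DIA-Umpire.

Question 3. How can the laboratory measure its own loss?

The filter is independent of the instrument, but these rough sizes come from plasma on an Astral. Reduce the accepted identifications and the library to unique peptide-glycan pairs, then divide pairs exported by pairs identified. Look up any vanished compositions in the builder's UniMod table.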